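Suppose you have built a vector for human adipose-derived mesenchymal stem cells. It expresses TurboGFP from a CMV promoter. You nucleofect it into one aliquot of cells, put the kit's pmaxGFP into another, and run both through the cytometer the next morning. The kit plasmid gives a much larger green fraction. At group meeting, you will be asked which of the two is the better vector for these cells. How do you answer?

Start with what the cytometer counts. A cell is positive only when its signal clears the autofluorescence, so a dimmer reporter gives fewer positives from the same DNA delivery. Even near relatives differ enough to matter. Put nonaggregating TurboGFP in place of the aggregating GFP in pmaxGFP, and you should expect both brightness and apparent efficiency to drop. Your comparison gave the kit plasmid a head start.

So the first step, and the one to remember, is to put exactly the same reporter in both vectors. Clone your insert, translation start context included, into the kit backbone.

Second, keep its position the same. The first gene in a bicistronic message gives roughly two-thirds of what it would alone, and a gene behind an IRES gives about a third of that.

Third, transfect equal moles of three plasmids into your stem cells. Call yours A, the recloned control B, and the original control C. Include a nonfluorescent plasmid to set the gate. Repeat on different days, because reagent, passaging and density can move results twofold.

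Fourth, take ratios within each day, for intensity as well as percentage. A/B is the vector effect and B/C is the reporter effect. What you originally measured was A/C = (A/B) × (B/C), the two multiplied together.

Fifth, interpret them. If A equals B and both fall below C, the insert is responsible. If A falls below B, test the promoter and intron first.

Finally, look at the histograms. Where positives run into the negative peak, the percentage is sensitive to brightness. Any claim about delivery needs its own measurement, such as plasmid qPCR on isolated nuclei.

The evidence here is limited, and the idea that stable aggregates cause the advantage is unproven, so measure B/C yourself. You can skip the cloning if your reporters already match or you only want to know that transfection worked.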